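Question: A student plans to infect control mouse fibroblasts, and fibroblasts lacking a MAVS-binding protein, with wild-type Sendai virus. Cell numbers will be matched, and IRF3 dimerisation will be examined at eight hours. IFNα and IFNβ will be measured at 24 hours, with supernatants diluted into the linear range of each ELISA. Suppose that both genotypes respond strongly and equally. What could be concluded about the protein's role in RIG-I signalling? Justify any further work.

Model answer: Equal high readings ordinarily suggest a saturated ELISA, but dilution into the linear range excludes this.

The weakness lies in generalising from one inducer, itself an opponent of the pathway, to every way that the pathway operates. Dependence on a component can vary with the inducer and between branches. A large response therefore proves that signalling occurred without proving that a partial contribution was detectable.

In this case the inducer produces C and V proteins, which antagonise interferon, and IRF3 is the only transcription factor examined. TRAF6-deficient fibroblasts can give the supposed result despite impaired RIG-I signalling. Antagonism is a credible but unconfirmed reason, and how widely the masking occurs is unknown. Declaring the new protein dispensable would risk a false negative.

The student could conclude only that interferon secretion and IRF3 dimerisation were unchanged for this virus, dose and timing. Because wild-type Sendai can leave interferon normal when a contributor is absent, a role remains open.

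She should repeat the comparison with established C- or V-deficient strains in parallel, adding Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. NF-κB should be assessed through IL-6 and DNA binding. For IRF7, she should follow non-α4 IFNα transcripts from early times, and measure phosphorylation after expressing IRF7 equally in both genotypes. Stimulation degrades IRF7, so each phospho-IRF7 value should be divided by total IRF7 at time zero. Rescuable defects with several stimuli would support a contribution, whereas normal responses throughout would support dispensability in fibroblasts, with redundancy still possible.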